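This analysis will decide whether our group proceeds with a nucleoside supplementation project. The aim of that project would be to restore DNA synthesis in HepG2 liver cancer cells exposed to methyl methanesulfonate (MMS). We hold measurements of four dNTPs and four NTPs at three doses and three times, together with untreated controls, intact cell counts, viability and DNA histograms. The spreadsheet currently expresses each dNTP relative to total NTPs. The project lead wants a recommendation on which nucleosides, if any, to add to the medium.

Before choosing any supplement, we will calculate summed NTPs per intact cell. MMS can raise major NTPs roughly two- to threefold, so a dNTP ratio could fall by about half with no depletion at all. The present spreadsheet could lead us to replace something the cells do not lack.

If NTPs per cell shift either way, we will compare dNTP amounts per intact cell. If they hold steady, we will divide each treated dNTP/ΣNTP ratio by its control ratio. Absolute amounts will be reported beside viability, because leakage from dead cells can also imitate shortage. We will favor the mildest exposure that slows replication and check for enrichment in early S phase.

Supplementation will go ahead if several dNTPs are markedly depleted. Steady or rising pools, as expected when forks slow while synthesis continues, will count against it. A lone modest decrease will justify only a small fork speed test.

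Laboratories disagree on how individual pools respond, so we will verify the pattern in fresh cultures before committing.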